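Calling every bright cell a neutrophil would be a mistake in a LysM-EGFP mouse with an established Listeria infection of the spleen. The rule works in healthy animals, where monocytes, another immune cell, fluoresce less. During infection the two largely overlap.

Calling every MPP8 binding site a site of the silencing complex HUSH fails too. MPP8 belongs to HUSH, but also sits on the genome without it, so the core subunit TASOR must be measured. In both cases, a supposedly private label has a second owner.

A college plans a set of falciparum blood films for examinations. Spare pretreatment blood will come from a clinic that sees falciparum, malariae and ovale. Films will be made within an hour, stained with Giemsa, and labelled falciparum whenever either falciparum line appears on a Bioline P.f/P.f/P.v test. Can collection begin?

A single line can decide identity here, so any relative sharing its target gets filed with the intended species.

- **Label:** brightness, MPP8, or the falciparum pLDH line (T2).
- **Second owner:** monocytes, other complexes, or malariae and ovale.
- **Independent identifier:** surface markers, TASOR, or species PCR.

Malariae and ovale can often produce T2 alone. Their films would enter the falciparum box, and students who identified them correctly would lose marks.

Amend the plan first. Record each line, save a dried blood spot, and label T2-only specimens "malaria positive, species unresolved". Release films only after PCR for falciparum, vivax, malariae and ovale, which also looks for mixed infections. Not every laboratory sees this cross-reaction, so compare the line patterns with PCR to learn whether your kits show it.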